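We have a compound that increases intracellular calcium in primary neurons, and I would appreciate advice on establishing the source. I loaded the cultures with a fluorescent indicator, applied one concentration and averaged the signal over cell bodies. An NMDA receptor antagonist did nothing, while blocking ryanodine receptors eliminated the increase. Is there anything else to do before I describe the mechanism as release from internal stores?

Calling this pure store release could wrongly dismiss a large NMDA receptor influx. Cell bodies can be dominated by their own stores while calcium enters elsewhere, probably through dendrites. Your two inhibitors share that blind spot. For now, claim only a store-dependent somatic rise, with receptor involvement elsewhere still open.

Begin by widening the design to vehicle and a range of concentrations, because the soma may reveal antagonist sensitivity only at the upper end. Test each without blockers, with MK-801, with store blockade and with both. Start MK-801 at 0.5 µM and show that it stops a glutamate response. Ryanodine can be insufficient by itself, so try 200 µM together with 2.5 µM bastadin 12.

The first essential addition is to image the processes. Select fields and focal planes that contain them, then use consistent rules on morphology images to define somatic, neurite and total cellular masks. Analyse these separately, as bright somata can dominate the total, and check that NMDA produces a signal in each. Subtract background and calculate (F − F₀)/F₀, where F₀ is that mask's resting fluorescence. Read the rise around one minute and the plateau around five, when inhibition may be plainer.

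The second essential addition is an influx assay. Apply ⁴⁵Ca and compound together for ten minutes, rinse with ice-cold calcium-free buffer plus 2 mM EGTA, then lyse and count. Do this even if neurites show nothing, because the dendritic location remains an inference. Whole-well fluorescence offers only supporting evidence.

Next, calculate fractional block = 1 − (compound with blocker − blocker alone)/(compound − vehicle). Those controls matter because MK-801 may roughly halve resting uptake, and store blockers may raise it considerably.

Evoked uptake that MK-801 prevents implicates NMDA receptors, directly or indirectly. Persistence under store blockade suggests that entry is independent of release. Present uptake and fluorescence separately, since these different quantities cannot be combined into source percentages.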